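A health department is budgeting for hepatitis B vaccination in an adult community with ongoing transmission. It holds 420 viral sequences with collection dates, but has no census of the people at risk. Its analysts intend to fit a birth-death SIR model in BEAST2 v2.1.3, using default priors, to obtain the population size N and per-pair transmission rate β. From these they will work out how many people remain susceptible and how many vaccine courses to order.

Early branching in a transmission tree reveals the product βN rather than either factor. Infections occur at rate βSI, where S and I count susceptible and infectious people, and initially S ≈ N. Only as susceptibles run down do the factors separate. Yet the vaccine order depends on N itself, since S equals N minus everyone already infected or immune.

A fit can therefore roughly match growth while badly misjudging demand. The planned analysis tends to inflate N around fivefold and shrink β around tenfold, even after converging. The trade-off explains why these errors partly cancel, but their direction is unexplained.

Because the parameters shape the whole tree, we can instead seek values that generate similar trees. This is approximate Bayesian computation with a tree-shape kernel, which typically gets much nearer to N and β.

1. Transmission unfolds in time, so root and time-scale a bifurcating maximum-likelihood tree using the collection dates.
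2. Epidemics are random, so generate about ten trees per proposal, each randomly cut to 420 tips.
3. Orientation and units are arbitrary, so ladderize each tree and divide by its mean branch length.
4. Nodes are alike when their branches and descendants are alike. Hence define Δ = λ·exp(−d²/σ)(1 + Δleft)(1 + Δright), where d² totals squared differences between corresponding child branch lengths. Start from λ = 0.35 and σ = 2, assigning zero to tips and differing child configurations. Summing over all cross-tree internal-node pairs gives K.
5. Self-similarity varies, so compute K(A,B)/√[K(A,A)K(B,B)]. Averaging over simulations gives k and damps chance matches.
6. Normalized squared distance averages 2(1 − k). Weighting by exp[−2(1 − k)/τ] gives acceptance probability min(1, exp[2(k_new − k_old)/τ]). Nonuniform priors or asymmetric proposals require their ratios too.
7. Tighten the match over roughly 10,000 steps t using τ = 0.01 + 0.01·exp(−0.0025t), going lower if scores are nearly flat.

Take removal and sampling rates from BEAST2, which estimates them better. Compare N, β and βN between methods. Findings elsewhere are inconsistent, so before ordering, check which pipeline recovers known values from comparable simulated alignments. Both assume even mixing, constant sampling, no onward spread after sampling, and branching at transmission.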